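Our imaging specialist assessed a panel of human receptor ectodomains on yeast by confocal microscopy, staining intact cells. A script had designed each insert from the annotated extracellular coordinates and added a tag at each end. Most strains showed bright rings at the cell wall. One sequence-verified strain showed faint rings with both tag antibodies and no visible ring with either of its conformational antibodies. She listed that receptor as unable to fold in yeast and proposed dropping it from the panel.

Rebuild that receptor with trimmed boundaries and image it beside the original before dropping it. The script followed topology annotations, which can take in a short, greasy membrane-proximal segment that is no part of the domain. Much as an unremoved signal peptide does, this segment can make both tags faint and conformational staining nearly vanish. Success with the other receptors says little, because each has different residues at its ends.

She should mark hydrophobic residues beyond the predicted fold and cut before them, at an exon junction if one is suitable. Structural cysteines and necessary epitopes must stay. She should then prepare three independent inductions of each version, fix the exposure on a bright strain, and express the geometric mean ring intensity for each stain relative to the trimmed version.

If both tags are dimmer in the original, the segment hinders display. A steeper loss of conformational staining suggests that it hinders folding as well. Bright tags with weak antibody rings after trimming would justify work on stability. Only one protein underlies this advice, and the proposed mechanism of aggregation and retention is untested, so she should rely on the paired images.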